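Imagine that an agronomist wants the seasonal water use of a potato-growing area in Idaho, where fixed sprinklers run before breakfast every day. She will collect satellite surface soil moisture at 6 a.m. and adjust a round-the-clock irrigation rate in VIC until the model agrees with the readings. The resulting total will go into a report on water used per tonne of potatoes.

What produces each reading?

It captures topsoil wetness at one moment, reflecting both the amount and the timing of watering.

How could that mislead her?

In VIC simulations of Nebraska cropland, treating morning watering as continuous inflates totals by about half, although weekly correlation stays excellent.

What should she do for potatoes?

Her setting is untested and labs' findings differ, so she should simulate equal water on both schedules, plus another total to get S = Δmoisture/Δirrigation. The schedules' mean 6 a.m. moisture gap divided by S estimates her error. If it is tolerable, she keeps her plan. Otherwise, she models the real sprinkler hours.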